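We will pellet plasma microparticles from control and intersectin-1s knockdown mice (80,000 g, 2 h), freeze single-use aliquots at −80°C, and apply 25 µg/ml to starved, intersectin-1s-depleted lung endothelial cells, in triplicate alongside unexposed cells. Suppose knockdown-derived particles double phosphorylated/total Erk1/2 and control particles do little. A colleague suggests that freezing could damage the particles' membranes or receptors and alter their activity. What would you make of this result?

Plasma microparticles are small membrane vesicles that carry proteins and lipids from their parent cells. They can stimulate recipient cells by engaging surface receptors or delivering their cargo, and neither route requires the particle to have any metabolism of its own. They therefore tolerate freezing much better than cells do. A single freeze at −80°C can rupture or aggregate some of them, but it is routine storage and usually preserves much of their signalling activity. Repeated thawing is more damaging, and single-use aliquots avoid it.

For freezing to explain this result, it would have to create activity selectively in the knockdown particles, or destroy an equally strong activity selectively in the controls. Both preparations come from mouse plasma, undergo the same spin and storage, and are applied at the same protein concentration, so there is no particular reason to expect either. If freezing released material that stimulated Erk1/2 nonspecifically, the control particles should also raise phosphorylation above that of unexposed cells, yet they do little. The more plausible effect is some loss of potency in both preparations, which might alter the exact size of the response but would not produce the contrast between them.

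I would take the result at face value. At 25 µg/ml, particles from intersectin-1s knockdown mice activate Erk1/2 about twofold in starved, intersectin-1s-depleted lung endothelial cells, whereas control particles have little effect. Because the readout is normalised to total Erk1/2, the increase reflects greater phosphorylation of the kinase. Because the doses are matched by protein, it indicates greater activity per microgram of the knockdown preparation.

Report the fold changes against unexposed cells with the spread of the triplicates, compare the two particle groups directly, and state in the methods that aliquots were thawed once. Your colleague's concern does not warrant repeating the experiment with fresh particles.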